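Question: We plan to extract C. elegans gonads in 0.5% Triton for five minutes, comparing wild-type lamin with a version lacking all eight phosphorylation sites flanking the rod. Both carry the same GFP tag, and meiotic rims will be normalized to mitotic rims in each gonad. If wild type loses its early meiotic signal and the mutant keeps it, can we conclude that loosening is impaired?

Best answer: Unequal expression is the usual objection, but normalizing within each gonad handles that. More interesting is your reliance on one harsh treatment. A test that succeeds on a fraction of normal activity can pass a damaged system as healthy. That may be why two-site lamin mutants extract normally although, in unextracted gonads, their rim-to-interior ratio largely fails to fall at meiotic entry.

For that trap to operate, however, the mutant must still pass the test. Yours would fail it, as eight-site mutants are known to do, and spare capacity cannot manufacture resistance.

So yes, run the extraction as planned. Report meiotic rim intensity as a percentage of mitotic intensity, and read the retention as impaired loosening.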